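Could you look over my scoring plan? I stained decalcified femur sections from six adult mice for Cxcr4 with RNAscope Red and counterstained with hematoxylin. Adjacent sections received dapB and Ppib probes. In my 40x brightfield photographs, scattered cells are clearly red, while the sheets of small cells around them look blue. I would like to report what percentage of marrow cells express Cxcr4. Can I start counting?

First photograph those same fields through a TRITC/Cy3 filter. Small marrow cells are mostly nucleus, and their packed, dark nuclei can hide red dots, so your current pictures will probably give too low a percentage. The red precipitate fluoresces without any restaining.

1. Choose an exposure that reveals faint dots, adding a shorter one if bright cells saturate. Image dapB identically.
2. Overlay each pair, outlining cells in brightfield and counting dots in fluorescence. Leave dots on shared borders unassigned. Distrust diffuse signal or anything also visible in green, since bone and red cells autofluoresce.
3. Set intensity, size and dots-per-cell cutoffs so that fewer than 1% of dapB cells pass. These cutoffs are an unvalidated safeguard, so check that modest changes preserve your conclusion.
4. Record "not detected" only when a cell falls below the fluorescence cutoff and Ppib confirms preserved RNA.

Report percent positive separately from signal strength, with paired images and controls. Evidence for this masking is qualitative and limited to one transcript, so score the same cells both ways to measure your own undercount.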